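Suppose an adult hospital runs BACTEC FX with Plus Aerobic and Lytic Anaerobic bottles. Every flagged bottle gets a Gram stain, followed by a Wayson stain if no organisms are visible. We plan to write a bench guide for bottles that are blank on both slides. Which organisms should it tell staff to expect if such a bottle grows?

An isolate enters this group only by escaping two stains in succession. For each species, let N be its total isolates, g the fraction missed on Gram stain, and w the fraction of those also missed on Wayson. Then:

Double misses = N × g × w.

Ranking by N alone puts staphylococci first, but assumes that g × w is equal across species. It is at least 0.1 for Candida albicans and about 0.01 or less for Staphylococcus aureus. Even if S. aureus were five times as common, it would contribute 5 × 0.01 = 0.05 against 1 × 0.1 = 0.1, only half as many misses.

Miss rates therefore outweigh prevalence. In this system, about one double-negative culture in eight grows, and roughly half the isolates are yeasts, nearly all C. albicans.

Your proportions may differ, so obtain N, g and w from at least a year of records, counting by isolate and again by patient episode. Meanwhile, have the guide say that blank slides cannot exclude candidemia, and require subculture and reincubation.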